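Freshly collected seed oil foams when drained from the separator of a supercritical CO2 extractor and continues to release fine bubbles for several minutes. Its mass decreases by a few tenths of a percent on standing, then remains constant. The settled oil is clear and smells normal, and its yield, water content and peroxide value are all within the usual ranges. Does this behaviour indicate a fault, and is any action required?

This is normal degassing and does not indicate a fault. CO2 dissolves readily in oil at separator pressure and comes out of solution when the oil is drained, much as it does from a fizzy drink. The oil's viscosity slows the release, so bubbling continues for several minutes. The small mass loss is the departing CO2, and the stable final mass and normal quality results give no reason to change the process.

The only action needed is in handling. Drain slowly, in a ventilated area, into a container two to three times the volume of the oil. Leave it loosely covered and out of the light until bubbling stops and two weighings about ten minutes apart agree, then use that mass for the yield. Do not cap it tightly before then, because pressure can build up. Once settled, store it cool and dark, ideally under nitrogen.

If the foam is a nuisance, drain smaller portions more often or, at the end of a run, lower the separator pressure gradually before draining. Gentle stirring or a mild vacuum speeds degassing when a prompt weight is needed, but apply vacuum slowly because the foam will rise at first.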